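# When CD and hydrogen exchange disagree about a stability gain

When a diselenide bridge anchors a labile helix in insulin glargine, exchange at the most protected core amide slows less than 1.5-fold, although a two-state fit of guanidine denaturation monitored by circular dichroism (CD) predicts about fivefold slowing. Converting the CD stability gain into an exchange ratio with exp(ΔΔG/RT) therefore greatly overpredicts the added core protection.

One possible cause is that CD registers stabilization of a helix that unfolds separately from the core, so the fit inflates the global gain. Alternatively, the gain is real, and exchange misses it because even the slowest amides exchange through partial openings. Unmatched conditions may also contribute.

For such a variant, make a second estimate from the most protected amides and report it beside the CD value. Their accuracy has not been compared here. For glargine, use serial TOCSY NMR spectra of 60 μM protein in D2O with 10 mM deuterated acetic acid, at pH 3.0 and 25°C, where it is mostly dimeric. When dimers and broad lines obscure amides, use 10% deuterated acetic acid at pH 2.1. This weakens dimers and sharpens spectra, but it can mask local protection differences.

Before claiming a global gain from stabilizing a labile helix, run both methods on variant and parent with matched buffer, pH and temperature, minimizing dimers. If core slowing matches the prediction within error, keep the CD estimate. If it falls well short, call neither estimate the global gain yet. This check detects disagreement without identifying its cause.

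If you need a single value, repeat exchange at guanidine concentrations reaching the start of the unfolding transition. Monitor dimers and confirm EX2 behavior, in which rates reflect opening equilibria. If the variant-to-parent protection ratio climbs toward the CD prediction, favor CD. Favor exchange only if the ratio stays near one even as unfolding begins.

The discrepancy is established for this one modification at 25°C, with CD at pH 4 and exchange at pH 2 to 3, and it persists when dimers are weakened. In practical experience, the methods agree for known substitutions at B10 and A13 in insulin's stable helices. Keep the CD fit there, or when independent probes confirm two-state unfolding of both proteins in guanidine. To rank resistance to helix loss in guanidine, use CD midpoints. Otherwise, when a modification stabilizes a labile helix, report both estimates until any disagreement is resolved.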